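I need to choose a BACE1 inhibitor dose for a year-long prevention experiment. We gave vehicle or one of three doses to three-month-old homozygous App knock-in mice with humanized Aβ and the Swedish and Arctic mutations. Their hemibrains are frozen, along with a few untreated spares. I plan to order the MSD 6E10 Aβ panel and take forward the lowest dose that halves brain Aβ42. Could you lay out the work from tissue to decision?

Your decision depends on quantifying Aβ42 after an already low level has been halved. If treated samples fall below the quantification limit, you cannot tell the doses apart, so settle the kit first.

Although 6E10 looks safer because Arctic lies within the 4G8 epitope, that location does not predict sensitivity. Binding may persist, and background, epitope access and peptide forms also count. The 4G8 panel is reportedly more sensitive in young homozygous Arctic brain, so buy it if you can afford only one. The evidence is thin and the margin unknown, so preferably check both on your spares.

1. Homogenize in Tris-buffered saline and centrifuge at 100,000 g for one hour. Save the supernatant and extract the pellet in 5 M guanidine for three hours.
2. Pool each fraction from the spares and load identical aliquots on both panels. Start with soluble extract undiluted and guanidine extract at 1:20, then dilute serially.
3. Give the standards the same guanidine concentration as the samples, which is 250 mM at 1:20.
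4. Select the panel that remains quantifiable at the greatest dilution with acceptable linearity and spike recovery. Assess Aβ42 separately from Aβ40, and confirm that you can measure well below half its untreated level.
5. Run all the dosing groups on that panel. Report both concentrations and Aβ42/Aβ40 for each fraction.
6. In the fraction you designate beforehand, calculate percent reduction as 100 × (1 − treated mean/vehicle mean), with a confidence interval. Take forward the lowest dose that convincingly reaches 50%.

Even the more sensitive panel may under-read Arctic peptide. Because all your animals are homozygous, a constant detection factor should cancel between treated and vehicle groups. It may not cancel in heterozygotes, and absolute comparisons between genotypes would need matching synthetic calibrators.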